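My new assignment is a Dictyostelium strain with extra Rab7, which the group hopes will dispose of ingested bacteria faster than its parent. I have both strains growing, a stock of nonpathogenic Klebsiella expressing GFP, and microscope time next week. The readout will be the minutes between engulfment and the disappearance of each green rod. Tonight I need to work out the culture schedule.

Destruction time depends on how densely the amoebae grew. Sparse cells need only 3–5 minutes, so I could hardly see Rab7 improve on that. At 2–5 × 10⁶/mL, the half-life can reach roughly 17 minutes with uptake apparently unharmed. I will therefore slow the parent first. Since this is not established across strains, I will try several densities and keep the lowest giving a 15–20 minute median in normally moving, feeding cells. Then I will harvest both strains at that density, because a denser parent would flatter Rab7.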